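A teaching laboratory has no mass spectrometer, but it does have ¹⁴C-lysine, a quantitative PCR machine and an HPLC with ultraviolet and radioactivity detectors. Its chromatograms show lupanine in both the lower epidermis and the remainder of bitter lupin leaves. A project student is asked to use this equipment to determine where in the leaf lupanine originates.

Most people would first float each tissue on radioactive lysine and count the lupanine formed.

Question 1. Why could that identify the wrong tissue?

Once isolated, lupin epidermis loses nearly its entire alkaloid content in a few hours. Low counts can thus conceal an active source, whatever the detector. Counting the bath is no sure remedy, because the cause might be death or metabolism as well as export. The student can expose the problem by measuring ordinary lupanine in peels before and after a mock incubation.

Question 2. What should the student do instead?

He should keep each detached leaf whole and supply tracer continuously through its petiole under normal growth conditions, giving controls nonradioactive lysine. A pilot run should establish a detectable dose. He then collects three or more leaves each at 0, 6, 10, 18 and 24 hours. Only at collection does he remove the lower epidermis, dropping it and the remainder into separate tubes in liquid nitrogen. Since the remainder retains upper epidermis, he obtains mesophyll with some veins by mounting a piece upper side down, freezing it on dry ice and scraping. Finally, he measures radioactive lysine, radioactive lupanine and total lupanine, correcting for tissue mass and internal standard recovery.

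Question 3. How can he distinguish synthesis from arrival?

He should plot both lupanine radioactivity per milligram and specific activity, which is lupanine radioactivity divided by total lupanine. A source tends to rise first in both, though a large stored pool dilutes specific activity. If that tissue contains less radioactive lysine, preferential supply is unlikely. Very fast import could still fit, so he should compare lysine decarboxylase and copper amine oxidase transcripts in freshly separated tissues. Support for an epidermal source comes from little beyond one cultivar, which makes this confirmation important for his plants.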